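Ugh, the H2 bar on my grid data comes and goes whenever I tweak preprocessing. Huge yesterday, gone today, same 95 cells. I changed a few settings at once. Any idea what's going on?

Most likely one of your changes altered which points reach the persistence calculation. H2 is fragile because a few stray points inside the cavity can fill it, and a thin patch on the surface can delay its closing. With 95 cells from one module, flickering is quite compatible with a real torus, especially if the two long H1 bars stay put.

Go back to yesterday's settings and run them with five or so seeds, or on slightly different subsets of time points if the pipeline is deterministic. If the bar already comes and goes, sampling is the problem, and you need more points or better outlier removal. If it is steady, fix the seed and reapply today's changes one at a time.

I'd suspect downsampling and the activity cutoff first. Farthest-point sampling favours outliers, and quiet time bins are mostly noise. In open-field recordings, switching from the most active vectors to random time points can be enough to lose the torus, so undo that first if it was one of your changes. Next comes PCA, since a hexagonal grid torus sits naturally in about six dimensions, with fewer tending to squash the cavity and many more adding noise. Then check smoothing, where too little leaves spike noise and too much blurs across the torus. If you touched the metric or maximum filtration radius, also check that the bar hasn't become infinite and been dropped by your plotting code.

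If yesterday's settings are lost, try 50 ms Gaussian smoothing, speeds above 2.5 cm/s, the 15,000 most active vectors, z-scoring, six components and density-based downsampling to about 1,200 points with cosine distance. Save the settings with every barcode.

Don't just keep whichever version gives the biggest bar. Look for a range of neighbouring settings where it beats shuffles, made by shifting each cell independently in time and using identical processing. If H2 stays marginal, check for cells from a second module, then decode circular coordinates from the two H1 classes. Angles that jointly cover the torus and form stripes about 60 degrees apart in the arena are good supporting evidence.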